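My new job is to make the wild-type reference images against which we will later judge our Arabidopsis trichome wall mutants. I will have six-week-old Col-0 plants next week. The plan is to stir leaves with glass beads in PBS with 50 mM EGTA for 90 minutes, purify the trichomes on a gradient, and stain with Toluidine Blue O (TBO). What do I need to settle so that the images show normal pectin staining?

I need to settle the staining time first. My habit would be 5 minutes, which is fine after vortexing, but most stirred trichomes are still nearly colorless then, gradient or no gradient. I would have a wild type that already looked short of pectin. By about an hour, stirred and vortexed trichomes are both pinkish purple, so an hour is my starting point.

Perhaps stirred walls are less damaged and let the dye in slowly. Or perhaps vortexing breaks pectin into something more stainable, or the long EGTA bath changes the accessible part. I can't choose among those. The late color speaks against the pectin having all gone, but I won't write "intact walls" in the legend.

I'll also put a separate aliquot in Ruthenium Red, expecting the even red that it gives with either isolation. That tells me pectin is there, although a modest loss could slip past it.

Since the timing rests on unquantified images, I want to see it in my own hands. I'll halve one stirred preparation, give one half 3 × 30 seconds on the vortexer with beads, and stain samples of each for 5 and 60 minutes. If the vortexed half colors sooner, I'll know that handling matters and that stirring left stainable material behind, though I still won't know why.

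I can't assume that the mutants will follow Col-0 timing. Before comparing intensities, I'll repeat the split for each line, then try 5, 30, 60 and 120 minutes and pick a time when every line has plateaued. Even that may not make the intensities comparable, so a faint mutant will need independent evidence.

For next week, two halves colored at 5 minutes would let me keep the short stain. Two blank halves at 60 would send me to check the dye and the Ruthenium Red slide. If the stirred half colors only at 60, I'll make the reference with an hour-long stain.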